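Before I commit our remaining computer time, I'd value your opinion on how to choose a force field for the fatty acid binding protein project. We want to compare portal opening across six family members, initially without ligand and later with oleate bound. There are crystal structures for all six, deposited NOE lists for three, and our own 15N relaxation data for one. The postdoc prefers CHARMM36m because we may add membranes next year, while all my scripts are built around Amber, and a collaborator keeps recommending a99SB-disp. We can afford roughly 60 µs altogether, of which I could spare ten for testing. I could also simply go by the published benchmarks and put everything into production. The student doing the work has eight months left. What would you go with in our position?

I'd stay in Amber and use ff19SB with OPC water, after a short test. With eight months left, working scripts matter more than modest differences between good force fields, but published benchmarks won't tell you much about this portal.

1. Spend up to 6 µs and at most three weeks comparing it with CHARMM36m, using three 250 ns runs each on every protein with NOE or relaxation data. Replicates of one protein miss variation between proteins, which can exceed the force field effect. CHARMM-GUI can supply Amber inputs for both.
2. Compare backbone order parameters, NOEs and native hydrogen bonds, concentrating on helix II and the portal turns. Pool replicates before calculating NOE violations, and check the largest for misassignments. Switch only if CHARMM36m wins across proteins and metrics by more than the replicate scatter. So few proteins can expose a clear failure but rarely settle a close ranking.
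3. Put about 30 µs into the apo proteins, as five 1 µs runs each, checking the three NOE sets as results arrive.
4. Use 18 µs for oleate, as three 1 µs runs each, and reserve the last 6 µs for enhanced sampling if opening proves rare.

CHARMM36m becomes the better choice if membrane work is definite and the postdoc will run it, although Lipid21 keeps that option open in Amber. I'd choose a99SB-disp only if substantial portal unfolding is the main question.

Define one opening coordinate across all six proteins before production, and check that the cavities fill with water during equilibration, because a dry cavity can distort portal motion.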